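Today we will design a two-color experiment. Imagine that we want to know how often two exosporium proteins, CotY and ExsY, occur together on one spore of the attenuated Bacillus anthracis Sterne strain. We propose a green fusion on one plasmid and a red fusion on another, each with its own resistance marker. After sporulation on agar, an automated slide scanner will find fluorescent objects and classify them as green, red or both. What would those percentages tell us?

They would tell us a good deal about our labeling system. Two plasmids give a mixture of doubly labeled, singly labeled and dark spores. Even with one plasmid, some spores stay dark while nearly all retain resistance, and in bench experience that share is often substantial. The marker reports on the viable spore, but the label depends on the mother cell. Why spores stay dark is unknown. So a red-only spore does not prove that the other protein is naturally missing, and our scanner would overlook the dark spores altogether.

First, since we want proportions, we integrate in single copy at a neutral site such as the amylase locus. Integrated fusions are dimmer but label most spores. For ExsY-mCherry at amyS, expect roughly nine in ten or more.

Second, each gene keeps its native promoter and ribosome binding site, because swapping these between related proteins can swap their localization patterns.

Third, we can place the genes in tandem with a terminator between them. That is workable and puts both labels on spores. It is not established as better than two plasmids, though, because the designs being compared also differ in which protein carries which fluorophore, and that could contribute.

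Fourth, we tell the scanner to find a few hundred spores in brightfield and then score both channels against an untagged control. We count all four classes, including dark. For each fraction p among n spores, we report the standard error sqrt(p(1 − p)/n), and we repeat with independent preparations.

Finally, we test each fusion in its deletion mutant, with the untagged gene as a control, since a fusion can localize alongside the native protein without being able to replace it.

Our design, then, is single-copy integration, with the doubly labeled share counted among spores found in brightfield.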